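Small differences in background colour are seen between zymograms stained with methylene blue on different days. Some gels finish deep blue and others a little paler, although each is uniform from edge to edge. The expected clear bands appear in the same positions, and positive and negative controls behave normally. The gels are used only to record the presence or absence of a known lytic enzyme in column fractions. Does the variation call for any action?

No, the variation needs no action. The background is uniform, the bands appear where expected and both controls behave, so the gels are doing everything required for scoring presence or absence.

Small differences in shade are normal with methylene blue. They usually reflect staining or destaining time, room temperature, the age of the stain or slight differences in the amount of substrate cast into the gel. Overall darkness says nothing about enzyme activity, so carry on scoring each fraction against the controls on its own gel.

It would only be worth intervening if a gel became so pale that the positive control was hard to see, since a weak fraction at the edge of a peak could then be missed. In that case, return the gel to the stain and destain it more briefly. Photographing gels soon after destaining also helps, because the colour continues to leach out in water.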